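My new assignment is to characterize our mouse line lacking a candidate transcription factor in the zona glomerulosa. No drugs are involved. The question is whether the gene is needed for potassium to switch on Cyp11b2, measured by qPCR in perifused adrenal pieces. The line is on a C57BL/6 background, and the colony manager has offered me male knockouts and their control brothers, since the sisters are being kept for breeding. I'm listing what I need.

Every animal on offer is male, and that could sink the experiment. Going from 3 to 5 mM K+ for 90 minutes should roughly double Cyp11b2 in female pieces while leaving male pieces flat. If the controls don't respond, even an essential gene would look dispensable. I need to ask for the sisters.

I'll begin with control females at eight weeks. They'll eat a diet below 0.02% potassium overnight, a step I'll retain even though nobody has isolated its effect. Each mouse supplies one quartered gland for stimulation and one that stays at 3 mM. My readout is ΔΔCt, the stimulated gland's reference-normalized Ct minus its partner's, and fold change is 2^(−ΔΔCt).

If that pilot shifts by about a cycle, I'll use its standard deviation, s, to request roughly 16s²/d² females per genotype. That gives 80% power for a difference of d cycles.

The evidence on males is slim, and stronger or longer stimulation might work. To include the brothers, I'd first establish such a stimulus with females alongside, then analyze each sex separately.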